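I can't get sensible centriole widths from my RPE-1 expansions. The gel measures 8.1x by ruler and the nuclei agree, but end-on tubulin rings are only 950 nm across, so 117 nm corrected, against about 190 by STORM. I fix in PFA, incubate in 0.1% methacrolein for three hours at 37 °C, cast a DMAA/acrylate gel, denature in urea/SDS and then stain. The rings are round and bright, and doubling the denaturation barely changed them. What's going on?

Your centrioles are probably expanding only about 5x inside an 8.1x gel. Dense structures can lag even when nuclei expand fully, and labelling differences from STORM are unlikely to explain the whole gap.

My first suspect is the three hours of methacrolein, which restricts centriole expansion, probably through overfixation. Cut it to 7 to 10 minutes, still at 0.1% and 37 °C, then wash promptly in PBS. Much shorter also leaves rings small. Keep the step separate, since anchoring during gelation can make tubulin staining patchy.

Next is PFA, which is known to restrict centriole expansion by crosslinking the structure. Longer denaturation often fails to rescue this. Try methanol at -20 °C for five to ten minutes instead. Urea/SDS can also leave centrioles slightly small. Try 90 minutes at 85 °C in 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 6.8.

Four coverslips will separate these: PFA or methanol, each with your current anchoring or 7 to 10 minutes. Halve each gel to compare denaturation. Measure peak to peak, as for your STORM data, looking for rings around 1.5 µm at 8x.

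If they stay small, check your monomer, since centrioles also lag in 4% DMAA. Use 12%, with 0.0001% bisacrylamide and 0.15% each of APS and TEMED. Failing that, switch to U-ExM on unfixed or methanol-fixed cells, anchoring in 1.4% formaldehyde and 2% acrylamide for five hours at 37 °C. It gives only about 4x but is well validated for centrioles. Meanwhile, don't report widths corrected by 8.1.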